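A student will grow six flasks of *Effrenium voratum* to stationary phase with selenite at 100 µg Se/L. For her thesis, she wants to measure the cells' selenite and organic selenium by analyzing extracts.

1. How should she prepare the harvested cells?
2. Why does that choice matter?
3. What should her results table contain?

1. She should add 25 mM phosphate to each of three centrifugal washes in ice-cold isotonic saline at pH 7.5, and wash matching pellets without phosphate.
2. Ordinary saline leaves more selenite in the extract. Phosphate cuts that amount while sparing most organic selenium, so apparent "intracellular" selenite varies with preparation.
3. The lost selenite is likely, though not certainly, from outside the cells. Her table should therefore give results for both washes, listing what survives phosphate as putative, wash-resistant selenite.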